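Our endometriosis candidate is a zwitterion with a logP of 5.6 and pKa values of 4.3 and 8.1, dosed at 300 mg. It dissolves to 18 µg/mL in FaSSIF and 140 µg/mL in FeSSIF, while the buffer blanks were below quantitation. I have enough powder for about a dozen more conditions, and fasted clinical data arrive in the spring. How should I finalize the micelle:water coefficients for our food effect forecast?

Remeasure both media side by side with and without oleic acid and cholesterol, then fit a separate coefficient set to each pair. The fatty acid missing from standard media can roughly halve fasted solubility for a drug like yours, so your current numbers may exaggerate fasted absorption and shrink the forecast food effect.

First, prepare fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with five times both. For the supplemented versions, include 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol in fasted, and 6.5 and 0.72 mg/mL in fed. Dry down the combined ethanolic stocks and take them up in phosphate buffer, substituting acetate at pH 5.

Next, spend eight conditions on the two fasted media at pH 6.5 and the two fed media at pH 5, 6.5 and 7. The lipids may depress fed solubility at one pH and raise it at another, so record final pH and allow fivefold either way when diluting. Put the remainder toward oleic acid alone or extra pH values. Skip further blanks and test sensitivity to the assumed intrinsic solubility.

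Then fit S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), starting from each pair's fasted and pH 5 fed values. Kn and Ki are the neutral and ionized coefficients, S0 and Si the matching aqueous solubilities, and B is molar taurocholate. Avoid pooling, since the equation cannot distinguish compositions. Examine the fasted residual and see where the unused pH points depart.

Run both prandial simulations with both sets and report both, favouring the supplemented one for now. That preference rests on a single compound, so let spring's fasted data decide. Permeability-limited fed exposure could match either.

Finally, measure cell permeability in subsaturated fasted and fed media at one pH. If it rises with micelle content, consider modelling uptake from total rather than free drug.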